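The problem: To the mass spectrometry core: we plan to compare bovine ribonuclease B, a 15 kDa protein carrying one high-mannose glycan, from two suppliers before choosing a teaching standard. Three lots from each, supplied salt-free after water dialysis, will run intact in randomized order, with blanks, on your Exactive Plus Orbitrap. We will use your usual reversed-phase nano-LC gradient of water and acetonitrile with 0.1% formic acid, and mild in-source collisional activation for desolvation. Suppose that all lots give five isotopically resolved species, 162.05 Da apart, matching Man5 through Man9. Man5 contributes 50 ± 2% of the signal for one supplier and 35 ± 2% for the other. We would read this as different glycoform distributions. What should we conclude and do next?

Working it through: The gap is 15 percentage points, and if the quoted spreads are standard deviations across lots, its standard error is about 1.6 points. That is well beyond scatter, so what I want to know is whether the measurement could create a supplier difference.

Could the source be knocking off mannoses? Glycosidic bonds can break during activation, and the products would sit on the same 162.05 Da ladder. But moving Man5 from 35% to 50% would mean converting nearly a quarter of all the larger forms, in one supplier's material only. The protein and the mild settings are the same for both. That much trimming should also carry some Man5 down to Man4, whereas the ladder stops at Man5, as expected for this protein. I would drop that explanation.

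Could the glycoforms ionize or transmit differently? Four extra mannoses add about 650 Da, only 4% of the mass, and no basic sites. The protein dominates both charging and retention, so any response bias should be modest and shared between suppliers. It could separate signal fractions slightly from molar fractions, but would hardly make identical mixtures look different.

What about something specific to one supplier's preparation? Salt could shift charge states or divert signal into adducts, but these lots are dialysed and then desalted again on the column, and common adducts do not match a hexose. Glycation would match, but it requires exposure to reducing sugar that nothing here suggests, and should extend the ladder beyond Man9. Drift and carryover are already addressed by randomization and blanks.

None of these holds up, and I am confident in your reading. The suppliers' materials have different glycoform distributions, with one richer in Man5, and each is consistent across the lots tested. Report the five values as relative signal abundances and choose the standard without further experiments. Either would serve, so let price and availability decide, with a slight preference for the 35% material if its larger glycoforms give students a clearer five-peak ladder.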